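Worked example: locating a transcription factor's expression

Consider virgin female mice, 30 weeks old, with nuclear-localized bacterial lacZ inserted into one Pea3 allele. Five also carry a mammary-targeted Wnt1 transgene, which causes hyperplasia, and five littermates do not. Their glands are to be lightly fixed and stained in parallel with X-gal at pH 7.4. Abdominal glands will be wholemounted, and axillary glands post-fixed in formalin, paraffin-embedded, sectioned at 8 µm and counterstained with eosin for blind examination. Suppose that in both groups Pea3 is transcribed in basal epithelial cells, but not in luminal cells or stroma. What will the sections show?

If I imagine these sections giving the wrong answer despite parallel staining and blind scoring, I first suspect blue product that did not come from the reporter. Every mouse carries lacZ, so comparing the groups cannot reveal the tissue's own β-galactosidase, and hyperplastic epithelium might contain more of it. To mislead me, though, that enzyme would have to work well at pH 7.4 and appear to label nuclei. It is lysosomal, works best near pH 4 to 5, and gives cytoplasmic, often granular staining. The neutral buffer and nuclear reporter guard against it separately, so I expect faint background at worst. A lacZ-negative gland would confirm that, but the reading does not depend on it.

Next I wonder about false negatives, since the glands are stained before sectioning and X-gal must diffuse inward. A dense Wnt1 gland, or a tumor at this age, could have a pale core. That would make me cautious about comparing intensities deep in the tissue. However, mouse mammary glands are thin, and well-stained outer ducts should be plentiful. Poor penetration would also affect whole regions, whereas neighboring basal and luminal cells are only micrometers apart, so it is unlikely to create a false distinction between them.

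Finally, I consider whether processing could erase or move the signal. Prolonged xylene exposure can weaken the indigo precipitate, but it normally survives routine paraffin embedding. Eosin leaves blue nuclei easy to see, and 8 µm sections can resolve the two layers in cleanly cut ducts.

I therefore expect both groups to show blue nuclei in the basal, myoepithelial layer, around unstained luminal cells and within pink, reporter-negative stroma. The Wnt1 glands will have more epithelial profiles, and probably more blue cells overall, but the same basal localization.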